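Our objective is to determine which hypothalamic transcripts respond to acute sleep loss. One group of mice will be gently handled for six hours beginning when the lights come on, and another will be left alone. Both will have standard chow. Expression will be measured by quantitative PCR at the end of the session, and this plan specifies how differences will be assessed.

Deprived mice can lose about 5% of their weight despite available chow, confounding sleep loss with hunger. Laboratories' results differ, with intake unchanged or more than doubled, so we will first measure intake and compare weights with each mouse's two-day, time-matched baseline.

If weight falls, pair-feeding cannot equalize energy balance. We will add sleeping mice fasted to the same loss and require candidate transcripts to differ from both control groups. If intake rises, we will match it or withhold food from both groups, still checking weight because extra eating can conceal a deficit.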